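Anyone probing a biofilm for RNA would assume that an undisturbed matrix gives the truest picture. In fact, transcripts bound to its extracellular DNA fibres are screened by that DNA, and show up well only after mild nuclease treatment.

Fixed brain can deceive in a comparable way. Astrocytes expressing a reporter protein may stain so weakly that expression seems largely neuronal. Heating strengthens their signal, probably by reopening sites closed by fixation. Both stains measure the accessible share of a target, which may be a small part of the whole.

**Worked case**

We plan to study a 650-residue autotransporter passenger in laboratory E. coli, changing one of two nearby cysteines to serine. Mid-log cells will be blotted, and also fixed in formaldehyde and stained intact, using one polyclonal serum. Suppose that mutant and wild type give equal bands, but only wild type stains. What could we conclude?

The two measurements present the target in different states, one opened out and one compact. Sites available in the first may be enclosed in the second, so the results can disagree without anything having moved. The blot resembles the digested biofilm or heated section, and the intact cells resemble the untreated specimens. Reading their darkness as retention could assign the cysteine a role in export that it lacks.

We could conclude only that the mutant is expressed but undetected by this serum on cells. A single replacement can give exactly this pattern with export and function preserved, probably through altered conformation, although the evidence is narrow. Since harsh unmasking could open the cells, use another epitope. Insert a triple FLAG tag far from the cysteines in both passengers, verify expression, and co-stain beside untagged and export-defective controls. Tag staining without serum staining indicates export, preferably confirmed by protease shaving of unfixed cells.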